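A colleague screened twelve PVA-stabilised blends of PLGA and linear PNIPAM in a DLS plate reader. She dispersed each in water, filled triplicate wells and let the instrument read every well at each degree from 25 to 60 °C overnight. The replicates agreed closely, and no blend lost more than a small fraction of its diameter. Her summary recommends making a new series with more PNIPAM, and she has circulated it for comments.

The screen does not yet justify reformulating. Without crosslinks, the size these particles reach depends on how quickly they pass through roughly 32–35 °C. An overnight scan can conceal nearly all of a response that would halve the diameter on rapid heating. Replicates share that history, so their agreement cannot expose the problem, and longer holds are unlikely to help.

She should retest at matched concentrations, using a cuvette instrument if the plate cannot manage about 10 °C/min. Each blend needs five readings at 25 °C, uninterrupted heating to 60 °C, about 30 seconds to settle and five hot readings. Three to five cycles will show whether the cold distribution recovers.

The revised summary should list 100 × (1 − hot diameter/cold diameter) alongside the achieved sample heating rate, weighting, medium and time since heating. The overnight data may still help locate the transitions.

Some blends low in PVA may barely respond even then, but she can only call them unresponsive after trying the jump.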